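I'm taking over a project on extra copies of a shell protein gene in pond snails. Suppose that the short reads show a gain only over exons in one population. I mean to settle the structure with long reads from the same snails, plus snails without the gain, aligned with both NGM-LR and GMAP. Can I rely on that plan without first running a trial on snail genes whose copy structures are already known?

Yes, because the comparison is itself the check, and I'll name a structure only when reads positively show it. The expectations about what each alignment misses come from one fish dataset and may not carry over to snails. But amplified introns or directly joined exons in my own animals would be evidence in their own right.

I can't stop at the short reads, since complete duplicates can appear there as exon-only gains. I also can't drop either long-read pass. NGM-LR gives me coverage through the introns, yet its defaults can miss a retrocopy. Splice-aware GMAP can recover one, though I expect it to leave most ordinary reads unaligned.

I'll divide depth by each snail's genome-wide mean and compare animals with and without the gain in both alignments. If introns rise with exons, I have intron-containing copies. If only exons rise and they join directly, I have retrocopies. Raised introns alongside direct joins mean a mixture. With neither sign, I'll say only that the exons are amplified. I can book the sequencing on that basis.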